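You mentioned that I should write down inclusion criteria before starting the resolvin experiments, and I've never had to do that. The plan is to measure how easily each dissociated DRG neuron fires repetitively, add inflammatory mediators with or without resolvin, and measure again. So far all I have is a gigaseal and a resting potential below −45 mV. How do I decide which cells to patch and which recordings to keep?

Choose cells with room to become more excitable. I'd start with smooth, isolated neurons of about 30 to 40 µm that spike once or twice during a two-second step at rheobase. If you're using dynamic clamp, require that added sodium conductance converts them to repetitive firing. Small nociceptors tend to start near that tipping point, leaving little shift for resolvin to block, so if you need them, apply the same firing test and analyse them separately. Fix the time in culture, and use one cell per coverslip.

Keep your two criteria, and add overshooting spikes, access resistance below about 15 MΩ changing less than 20%, and two or three baseline thresholds agreeing within 15%. Try these limits and the size cutoff on a few pilot cells, then freeze them, noting whether voltages are junction corrected.

Apply the voltage and firing criteria only before treatment, since mediators change both. If mediators alone cause repetitive firing, keep the cell and score its conductance threshold as zero. Never exclude nonresponders, because that could be the resolvin working. Judge recordings blind to treatment, and log every exclusion.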